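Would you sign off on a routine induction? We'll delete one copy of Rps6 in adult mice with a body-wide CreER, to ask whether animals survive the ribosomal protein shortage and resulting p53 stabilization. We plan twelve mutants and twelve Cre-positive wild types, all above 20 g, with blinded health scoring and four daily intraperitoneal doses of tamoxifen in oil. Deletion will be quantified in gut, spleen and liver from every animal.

Most reviewers would ask about incomplete deletion, but you're measuring that in every mouse.

My hesitation is that your mutation lowers the threshold for a stress response, and your delivery adds stress of its own. Two pushes that are each too small can cross a threshold together. A design like this tests the delivery alone and the pair combined, but never the mutation without that delivery.

For you, ribosomal shortage raises p53, and an oily depot in the abdomen could tip the intestine into injury. Mutants would fail, controls would flourish, and you might attribute to gene dosage a death rate that partly belongs to the injection site. Neither blinding nor larger groups would reveal it.

I am extrapolating from E3-dead MDM2, another p53-priming allele. There, intraperitoneal tamoxifen can cause severe, mutant-only gut damage, probably from local stress, while subcutaneous delivery achieves similar recombination and is survivable. Losing a copy of Rps6 could prove harmful by any route.

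Please hold the full cohort until you've piloted both routes, with protocol cover, in a few mice of each genotype. Give everyone 3 mg on day 1 and 2 mg on days 2–4, weigh daily, and examine the intestine five and ten days after starting. If deletion is equivalent and mutants injected under the skin fare better, use that route for all twenty-four.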